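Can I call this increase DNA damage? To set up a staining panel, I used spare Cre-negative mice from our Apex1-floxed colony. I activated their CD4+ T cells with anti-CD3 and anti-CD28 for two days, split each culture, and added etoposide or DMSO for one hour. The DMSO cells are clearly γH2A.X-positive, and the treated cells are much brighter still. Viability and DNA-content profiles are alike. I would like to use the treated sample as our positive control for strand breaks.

The natural approach is to compare drug with vehicle and attribute the extra signal to breaks, and that is correct here.

The reading gets harder when proliferating T cells actually lack Apex1. They leave abasic sites uncut, divide less and die more, so they can stain below healthy cells while holding more lesions. That pattern has not been consistent across laboratories, so check it with a direct abasic-site assay if you move on to deleted cells.

Your mice are Cre-negative, which means the floxed gene is still in place. Both halves of each culture have the same repair enzymes and similar cell-cycle profiles. Etoposide traps topoisomerase II on cleaved DNA and produces double-strand breaks, a direct trigger for γH2A.X.

Gate live singlets, divide the treated median intensity by the DMSO median for each mouse, and report the fold increase as drug-induced break signaling. Keep activated vehicle cells as the denominator, since their positive staining is normal for dividing T cells. The treated sample will serve well as your positive control.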